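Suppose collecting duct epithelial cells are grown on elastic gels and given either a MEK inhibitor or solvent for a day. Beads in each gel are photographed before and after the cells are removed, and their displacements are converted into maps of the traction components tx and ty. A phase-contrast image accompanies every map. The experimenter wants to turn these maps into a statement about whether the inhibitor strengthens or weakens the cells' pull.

Each field yields T = sqrt(mean(tx² + ty²)) over its cell-covered area. Each also has a coverage c, so write control traction as C(c) and drug-treated traction as D(c). A matched comparison measures

E(c) = ln D(c) − ln C(c).

This is independent of coverage only if both groups change proportionally. They need not, since C can fall nearly threefold from 80% to closure while D stays constant. If D lies between the two control levels, E(80) is negative and E(100) is positive. Subtracting gives

I = E(100) − E(80) = ln[D(100)/D(80)] − ln[C(100)/C(80)].

Thus I can approach ln 3 through the controls alone.

Because I contains four quantities, measure all four together, adjusting seeding to equalize culture time and exposure. Count only gap-free fields as 100%. Average by gel, then experiment, and estimate I with a confidence interval from at least three independent experiments.

Finally, plot C and D, because I cannot identify which moved. A precisely flat D above noise, beside a falling C, means treated cells lack the drop at closure. This pattern has limited support, so test for it in your own line.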